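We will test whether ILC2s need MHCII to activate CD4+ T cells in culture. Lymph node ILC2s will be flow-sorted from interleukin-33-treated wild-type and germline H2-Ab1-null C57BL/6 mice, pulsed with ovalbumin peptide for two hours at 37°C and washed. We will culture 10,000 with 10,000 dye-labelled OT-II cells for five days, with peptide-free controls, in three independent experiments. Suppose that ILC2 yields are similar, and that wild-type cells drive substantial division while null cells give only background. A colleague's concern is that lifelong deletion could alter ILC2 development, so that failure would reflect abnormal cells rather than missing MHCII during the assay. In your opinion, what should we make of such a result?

The OT-II receptor recognises ovalbumin peptide bound to I-Ab, the only classical MHCII molecule that C57BL/6 mice express. Deleting H2-Ab1 removes its beta chain, so null cells have no I-Ab to load during the pulse. Washing removes free peptide, and the responding mouse T cells do not make MHCII themselves. The assay thus depends on peptide displayed by the sorted cells.

Your colleague is right that a germline deletion can have indirect effects. These mice have very few conventional CD4+ T cells, so their ILC2s mature in a different environment, and similar yields show only that development and expansion are not grossly impaired. For this to overturn the conclusion, however, the null ILC2s would have to be capable of stimulating OT-II cells without I-Ab if only they were otherwise normal. There is no plausible route for that here. A perfectly healthy cell lacking I-Ab would also fail, and the peptide-free controls test whether cytokines or costimulation alone can drive division. Any developmental defect would be an addition to a loss that already explains the whole result.

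I would accept the straightforward interpretation. Provided wild-type cells drive division only when pulsed, the result shows that these ILC2s activate antigen-specific CD4+ T cells in culture by presenting peptide on MHCII. A conditional knockout is not needed to support that claim.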